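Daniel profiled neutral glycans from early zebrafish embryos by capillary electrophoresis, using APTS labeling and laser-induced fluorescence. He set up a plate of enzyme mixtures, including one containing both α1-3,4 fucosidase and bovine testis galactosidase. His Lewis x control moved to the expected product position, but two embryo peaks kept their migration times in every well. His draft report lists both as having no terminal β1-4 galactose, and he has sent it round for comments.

The review asked Daniel to change both entries to "resistant, unresolved." Electrophoresis, like HPLC, registers a shift only when an enzyme cuts. Zebrafish antennae may bear a second galactose, linked β1-4 to that of Lewis x, which the bovine enzyme fails to release. Because it also obstructs the fucosidase, mixing the enzymes achieves nothing. His control lacked this cap and could not reveal the failure.

The most direct follow-up is to test a β1-4-specific galactosidase on a known Galβ1-4Gal glycan carrying APTS. If it cuts, he should apply it to the sample, then add fucosidase, then galactosidase again, running the capillary after each stage beside inactive-enzyme controls. Three successive shifts would fit removal of the cap, the fucose and the underlying galactose.

Otherwise, he should use LC-MS to seek hexoses beyond the three core mannoses and one galactose per antenna, allowing for his label's mass. A Hex2HexNAc1dHex1 fragment would support capping, although linkage would still require authentic standards or methylation analysis and NMR. "Absent" needs evidence that excludes capped antennae too.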